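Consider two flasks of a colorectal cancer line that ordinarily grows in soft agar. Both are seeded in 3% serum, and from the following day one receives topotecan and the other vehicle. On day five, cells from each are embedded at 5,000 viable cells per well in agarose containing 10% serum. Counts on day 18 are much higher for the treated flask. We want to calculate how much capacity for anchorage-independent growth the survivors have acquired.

The untreated cells spent five days in 3% serum before they reached the gel. Such a history can remove nearly all colony formation, even with 10% serum in the agarose, so it belongs in the calculation.

A colony arises when a plated cell is both alive and in a state to keep dividing without attachment. For N viable cells, the expected count is C = N × E, so we estimate efficiency as E = C/N. The cell's state depends on treatment and on earlier culture. Write U3 and U10 for untreated efficiencies after 3% and 10% serum, and T3 and T10 for treated efficiencies.

The two flasks give T3 − U3. Adding and subtracting U10 yields:

T3 − U3 = (T3 − U10) + (U10 − U3).

The first term is growth beyond the line's ordinary ability. The second is the amount by which low serum depressed the control. A large difference could come entirely from the second term, and two flasks cannot separate them. We therefore need U10. We also still need U3, since T3 − U10 could be zero even when the drug has prevented a large loss. The ratio T3/U3 is no help, as it becomes unstable when U3 approaches zero.

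The procedure follows from this. Seed vehicle and drug arms in both sera, matching attachment and recovery within pairs. Harvest identically into 10% serum, keeping the large, granular survivors. Count each suspension three times and embed equal viable numbers in triplicate in identical gels. Score together after 10 to 20 days.

Confirm first that U10 shows growth. If neither untreated arm grows, examine viability, the gel and the line. Then report T3 − U3 and T10 − U10. If both are reproducibly positive, a broader gain is supported. If survivors exceed only U3, preservation or restoration could explain the result.

The serum effect is sparsely documented, with no known threshold or duration. Should an untreated pilot show that U10 and U3 agree, the second term vanishes and two flasks suffice.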